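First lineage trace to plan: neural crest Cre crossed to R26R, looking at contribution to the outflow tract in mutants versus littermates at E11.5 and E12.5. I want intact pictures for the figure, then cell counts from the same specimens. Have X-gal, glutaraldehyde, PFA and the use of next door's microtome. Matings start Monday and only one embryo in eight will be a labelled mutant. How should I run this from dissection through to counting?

I'd stain whole, photograph, then paraffin section the same specimens, since the X-gal product survives xylene-free processing.

1. Bring Cre in through the father. Dissect in cold PBS, keep yolk sacs for genotyping and count tail somites. Open the chest and pericardium at E11.5, and isolate the heart with its arch arteries at E12.5.
2. Fix in 0.2% glutaraldehyde and 1% PFA for 30 minutes on ice.
3. Wash three times for 20 minutes in PBS, pH 7.4, with 2 mM MgCl2, 0.02% NP-40 and 0.01% deoxycholate.
4. Stain overnight in the dark at 37 °C in that buffer plus 1 mg/ml X-gal and 5 mM each of potassium ferricyanide and ferrocyanide. Include a Cre-negative littermate.
5. Postfix overnight in 4% PFA and photograph in PBS.
6. Embed without xylene, which can dissolve the blue. From 70% ethanol, go through 80%, 95% and three changes of 100%, then paraffin:alcohol at 50:50, 80:20, 90:10 and 100:0, for 20 minutes each. Cut serially at 8 µm and counterstain with nuclear fast red, preferably dewaxing and mounting without xylene too.
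7. Count blue and total cushion cells blind in every third section between fixed landmarks, treating each embryo as one replicate.

Expect about one labelled mutant per litter, so plan six to eight litters per stage for five or so.

Section a labelled control first to check penetration and stain retention. If the cushion cores are pale, trim closer and stain longer. Failing that, count stained cryosections from separate embryos.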